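A contact between two chromosomes that occurs in under one per cent of cells looks like noise, and genome modellers often delete it. Yet such contacts are so numerous that together they position the chromosomes, and models lacking them are distorted. A criterion suited to conspicuous signals can erase an entire category of real ones.

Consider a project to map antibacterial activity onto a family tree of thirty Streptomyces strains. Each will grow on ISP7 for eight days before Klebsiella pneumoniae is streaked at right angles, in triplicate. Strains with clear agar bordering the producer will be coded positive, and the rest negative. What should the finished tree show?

This coding also recognises only the conspicuous signal, so its omissions will be systematic. The border corresponds to the frequent contacts, and the unread remainder of the streak to the deleted ones. The match is imperfect, since the neglected signal here is displaced and need not be faint. For unknown reasons, Klebsiella on ISP7 can grow beside a producer yet fail completely farther away. How often is uncertain, but the tree may show too few active strains and suggest evolutionary losses that never occurred.

A zero gap is therefore insufficient for a negative code, and finer measurement will not help. Swab the indicator uniformly at 0.5 McFarland, on both test plates and producer-free ISP7 of equal age. Confirm that controls grow evenly, then map normal, impaired and absent growth along every streak. Retest distant inhibition with fresh inoculum, and reserve the negative code for streaks resembling the control over their whole length.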